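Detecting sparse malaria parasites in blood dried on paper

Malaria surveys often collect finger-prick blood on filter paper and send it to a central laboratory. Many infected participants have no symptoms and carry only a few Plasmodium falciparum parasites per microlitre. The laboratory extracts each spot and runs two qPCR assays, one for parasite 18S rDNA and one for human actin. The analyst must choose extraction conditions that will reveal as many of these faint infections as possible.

Most people would first lengthen the lysis, leaving the spots overnight and checking the yield with actin. In guanidine thiocyanate at 65 °C, this can improve human DNA recovery while making scarce parasite DNA undetectable. The parasite loss can be thirtyfold or more, and the result looks like a valid negative. Keep lysis short and judge it by the parasite signal.

1. In a fume hood, prepare 3 M guanidine thiocyanate with 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Measure the alcohol carefully and do not substitute guanidine hydrochloride, because parasite recovery depends strongly on both ingredients.
2. Include a blank and a positive spot of about 2,000 parasites/mL in every batch.
3. Shake the spots in buffer at 65 °C for one hour. Allow two hours if you need a long product, such as the roughly 2 kb kelch13 amplicon.
4. Bind to silica, wash and elute immediately. If the day is too short, leave the spots dry until morning.
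5. Read the controls first. The blank should be negative. A 50 µL positive spot should give an 18S Ct near 30, although you must establish your own reference. If it fails, distrust the negatives regardless of actin.
6. Compare any modification with the short incubation, using at least three low-density spots and duplicate reactions. With efficient amplification, relative parasite recovery is about 2^(reference Ct − new Ct). Confirm the change in the final assay, since short amplicons may not predict long ones.

The evidence comes from one laboratory using cultured parasites, so validate the procedure on field samples. Neither the cause of the loss nor the time at which it begins is known. It has not been established for other organisms, high parasite densities or proteinase K digestion.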